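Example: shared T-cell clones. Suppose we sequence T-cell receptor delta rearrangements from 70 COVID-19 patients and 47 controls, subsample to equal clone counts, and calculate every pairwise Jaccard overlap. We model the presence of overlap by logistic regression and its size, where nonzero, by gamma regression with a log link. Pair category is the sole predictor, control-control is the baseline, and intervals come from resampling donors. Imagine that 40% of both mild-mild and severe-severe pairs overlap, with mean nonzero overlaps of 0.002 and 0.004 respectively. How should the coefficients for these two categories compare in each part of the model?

Your two models answer separate questions, so it helps to write out each coefficient. In the logistic part, it is the log odds of overlap in that category minus the log odds in control-control pairs. In the gamma part, it is the log of that category's mean nonzero overlap divided by the corresponding control-control mean.

One possible worry is that the gamma assumption could itself drive the comparison, since small Jaccard values come from a few shared clones and are discrete and skewed. With pair category as the only predictor, however, the model has a free mean for each category, and each fitted mean equals the observed mean whether or not the data are gamma distributed. The assumption therefore cannot change the direction or size of this contrast. It could distort model-based standard errors, as could the reuse of each donor in many pairs, but your intervals come from resampling donors, which addresses both. Just make sure a donor drawn twice is never paired with itself.

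The logistic coefficients should therefore be equal. Each is log(0.4/0.6), or about −0.405, minus the control-control log odds, so the severe-versus-mild odds ratio is 1. The severe-severe gamma coefficient should exceed the mild-mild one by log(0.004/0.002), which is log 2, or about 0.69. Their individual values and signs depend on the control-control baseline, which you haven't given, and whether the difference excludes zero depends on the donor-resampled interval for that contrast. In words, severe pairs are no more likely than mild pairs to share clones, but when they do, their mean overlap is twice as large.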